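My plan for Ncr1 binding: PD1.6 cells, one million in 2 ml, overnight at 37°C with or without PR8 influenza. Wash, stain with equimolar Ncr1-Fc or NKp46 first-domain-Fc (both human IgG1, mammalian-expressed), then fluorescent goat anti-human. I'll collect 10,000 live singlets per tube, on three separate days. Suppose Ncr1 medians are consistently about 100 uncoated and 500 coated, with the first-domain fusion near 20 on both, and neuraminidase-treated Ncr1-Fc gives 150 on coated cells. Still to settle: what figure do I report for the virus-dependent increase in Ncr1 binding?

The figure depends on how much of each median is background. If virus coating made the cells bind Fc fusions or the secondary antibody generally, some of the rise from 100 to 500 would have nothing to do with Ncr1. In that case the first-domain fusion would rise too, since it has the same Fc, is used at the same molarity and is detected with the same secondary. It stays near 20 on both, so general stickiness does not explain the increase, and 20 is a reasonable background to subtract from each.

That leaves 100 − 20 = 80 on uncoated cells and 500 − 20 = 480 on coated cells. The increase is 400 fluorescence units, and the ratio is 480/80, or sixfold. The raw ratio is fivefold, slightly lower because both readings include the background. The 80 units on uncoated cells are consistent with an endogenous Ncr1 ligand on PD1.6.

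Neuraminidase treatment of Ncr1-Fc lowers the corrected signal on coated cells from 480 to 130, a fall of about 73%. This fits viral haemagglutinin binding sialic acids on Ncr1. It belongs alongside the main result as evidence of mechanism, while untreated Ncr1-Fc on uncoated cells remains the baseline for the effect of virus.

I will calculate the corrected ratio separately for each day and give the geometric mean with all three values, since the days are the independent replicates. The raw medians will go beside it.

The figure to report is an approximately sixfold increase in background-subtracted Ncr1-Fc binding after PR8 coating, from 80 to 480 units.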